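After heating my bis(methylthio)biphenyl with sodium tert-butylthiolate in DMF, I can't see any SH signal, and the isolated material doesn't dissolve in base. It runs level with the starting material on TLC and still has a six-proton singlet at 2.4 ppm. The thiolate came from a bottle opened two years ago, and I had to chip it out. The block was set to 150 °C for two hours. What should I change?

Replace the thiolate first. You've recovered starting material, and a caked, two-year-old bottle has probably been spoiled by moisture and air. These are the changes I'd make, in order of importance.

1. Use fresh, free-flowing sodium tert-butylthiolate, about 6 equivalents per biphenyl, handled under nitrogen. Alternatively, make it from sodium hydride and a slight excess of the thiol in THF, then remove the solvent. Make sure the hydride is consumed, because heating it with DMF can cause a runaway.
2. Heat for longer and check the temperature. Two hours can be short for two demethylations, the second being slower, and the mixture may be 10 to 20 °C cooler than the block. Aim for 145 to 150 °C internally overnight, under a condenser.
3. Use anhydrous, degassed DMF at about 0.1 to 0.2 M in substrate, under nitrogen. Water weakens the nucleophile and oxygen consumes it.

Try this on 25 mg of your recovered material. After two hours, quench an aliquot into dilute acid, extract and compare the methyl integral with the aromatics by NMR. A clear drop shows that the reaction is now working, so continue until the singlet disappears. If it stalls halfway, cool, add another 3 equivalents and reheat.

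If fresh reagent still does little, switch to NMP at 170 to 180 °C or use the less hindered sodium ethanethiolate. Sodium in liquid ammonia is the last resort, since it can also reduce the biphenyl.

If yours is the 2,2′ isomer, try a cooler, shorter run first, because hot thiolate can expel one sulfur to give dibenzothiophene, which also lacks the methyl singlet. Milder conditions may not prevent this, so count the sulfurs by soft-ionisation MS: 184 for dibenzothiophene, against 218 for the dithiol and 216 for the disulfide.

For the workup, dilute with degassed water and wash with ether while still basic to remove starting material. Then acidify to about pH 2 and extract promptly. This releases tert-butylthiol, which smells like a gas leak, so stay in the hood and vent through an empty trap into bleach.

Judge success by loss of the methyl singlet together with the mass, because air can turn your product into disulfide, which also lacks an SH and won't dissolve in base. If a protected thiol would suit, quench the ice-cold reaction with excess acetyl chloride and isolate the more stable bis(thioacetate).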